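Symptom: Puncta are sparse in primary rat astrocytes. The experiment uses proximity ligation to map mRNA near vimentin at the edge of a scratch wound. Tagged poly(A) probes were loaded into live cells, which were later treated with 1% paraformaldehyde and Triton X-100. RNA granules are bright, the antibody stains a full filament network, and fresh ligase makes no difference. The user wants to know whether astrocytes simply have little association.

Likely cause: Paraformaldehyde can suppress RNA–vimentin ligation signal while leaving immunofluorescence normal. Crosslinks may hide epitopes or obstruct the reaction, although the mechanism is unproven. Preparing it in a cytoskeletal buffer such as BRB80 does not restore the signal.

Remedy: Match the fixative to the protein, because the probes bound their RNA while the cells were alive. Allow 15 minutes in growth medium after loading. Immerse the coverslips in methanol for 10 minutes and acetone for 2 minutes, customarily undiluted at −20 °C, and rinse three times in PBS. For vimentin, this generally produces more puncta with no noticeable loss of probe.

Verification: The benefit is not established for every antibody or cell type. Process both preparations together, image about 30 whole cells from each, and repeat. Judge them by puncta divided by probe volume, checking that probe volume and filament structure are preserved. In each preparation, untagged probes should show about 0.2% or less of their volume overlapping puncta, and 6 mM acrylamide for 4 hours should nearly erase the signal. Interpret low counts only after these checks.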